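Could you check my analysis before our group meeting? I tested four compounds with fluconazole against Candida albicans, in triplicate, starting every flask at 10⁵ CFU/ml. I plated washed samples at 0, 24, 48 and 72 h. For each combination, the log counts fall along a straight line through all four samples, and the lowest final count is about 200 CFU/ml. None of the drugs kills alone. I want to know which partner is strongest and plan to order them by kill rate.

Kill rate is a sound way to order these four. It misleads with fluconazole combinations when an early decline gives way to regrowth, which can go unseen if sampling ends at 24 or 48 h. Your counts fall steadily through 72 h and remain measurable, so one slope describes each whole curve. Ordering by that slope will agree with ordering by the final count, apart from noise.

Fit log₁₀(CFU/ml) against time separately for every flask, and take the negative of the slope as its kill rate in logs per hour. Average the three rates for each compound, show their spread and put the largest first. Avoid declaring a winner between compounds whose difference is comparable to the variation among replicate flasks, especially as your lowest counts may rest on few colonies.

Show the control curves alongside, and mark which combinations reach the conventional fungicidal threshold of three logs. From your inoculum that means 100 CFU/ml, so even the best falls slightly short. Present the order as applying to this strain, medium and set of doses.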